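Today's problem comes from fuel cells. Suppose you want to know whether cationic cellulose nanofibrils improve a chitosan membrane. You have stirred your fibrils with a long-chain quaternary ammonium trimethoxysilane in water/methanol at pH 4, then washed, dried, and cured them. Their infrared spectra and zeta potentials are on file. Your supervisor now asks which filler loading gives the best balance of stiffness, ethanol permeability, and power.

Remake the filler at pH 8 before you cast anything. At pH 4, silanols wait for the oven to fix them, and your wash probably carried them off first. You could spend weeks optimizing the loading of plain cellulose.

So give the silane two hours in water at pH 8, using about 60 mmol per gram of cellulose. Add your fibrils in methanol, aiming for two parts water to one part methanol. Check the pH again and stir for 24 hours without heat. Only then do you wash, freeze-dry, and cure, starting at 110 °C for an hour.

This advice rests on one silane and one kind of fibril, so test an ethanol-washed portion. Its zeta potential should have turned positive, and its alkyl bands should have grown.

Now cast your series, including unfilled chitosan and untreated fibrils at matching loadings. Look at the dispersion by electron microscopy, because you pay for retention with some aggregates. And measure power directly. A stiffer membrane that passes less ethanol can still make a worse fuel cell.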